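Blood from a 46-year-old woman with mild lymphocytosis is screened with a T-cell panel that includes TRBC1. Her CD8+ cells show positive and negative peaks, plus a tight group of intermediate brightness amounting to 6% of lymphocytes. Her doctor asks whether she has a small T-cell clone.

Intermediate signal can come from a clone, but TRBC1-only staining also commonly creates it artefactually in benign cells. Since both causes give the same picture, report this group as indeterminate for clonality.

What distinguishes a clone is that its cells inherit one isoform. It follows that you should gate αβ cells on other markers, stain TRBC1 and TRBC2 together, and count at least 200 gated events. Over 85% of one isoform, meaning a TRBC2:TRBC1 ratio below 0.18 or above 5.7, indicates restriction. Only demonstrated restriction can justify "T-cell clone of uncertain significance".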